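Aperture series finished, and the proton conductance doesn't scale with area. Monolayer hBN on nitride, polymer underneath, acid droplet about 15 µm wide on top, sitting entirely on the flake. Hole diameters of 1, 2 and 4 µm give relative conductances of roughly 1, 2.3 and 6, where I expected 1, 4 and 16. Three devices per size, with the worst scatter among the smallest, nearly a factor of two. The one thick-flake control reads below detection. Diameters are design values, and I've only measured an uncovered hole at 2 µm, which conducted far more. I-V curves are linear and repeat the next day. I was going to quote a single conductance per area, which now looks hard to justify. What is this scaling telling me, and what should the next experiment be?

The scaling suggests a rim contribution on top of an area contribution. Your conductance grows roughly as diameter to the power 1.3, and G = 0.83d + 0.17d², with d in microns, fits well, although three scattered points cannot establish that model.

1. The rim may be more active, through strain or electrolyte spreading under the flake. Check by AFM, and improve adhesion if it has lifted. One silent thick flake doesn't prove that monolayers seal. Your droplet also covers supported hBN, where any wrinkles leading to a hole may collect extra protons, probably through water beneath them. That would matter most for the smallest holes.
2. The real areas may differ from design, through overetching or incomplete polymer contact. Measure the diameters and inspect the filling. Overetching alone would need to add about a micron.
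3. Access resistance gives conductance proportional to diameter. Your uncovered hole makes this unlikely, provided its polymer contact is comparable. Uncovered holes at every size would let you correct for it.

After measuring the diameters, I'd map a 4 µm device with a pipette of 200 nm or less, covering the droplet's whole footprint. A bright ring supports rim transport, a halo outside the hole suggests spreading underneath, lines that follow AFM ridges to a hole suggest wrinkle channels, and dead patches suggest poor contact.

If mapping isn't available, compare one 4 µm hole with sixteen 1 µm holes, using at least five devices each. The area is identical, but the perimeter differs fourfold. Meanwhile, report conductance against measured diameter, showing every device, instead of one value per area.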